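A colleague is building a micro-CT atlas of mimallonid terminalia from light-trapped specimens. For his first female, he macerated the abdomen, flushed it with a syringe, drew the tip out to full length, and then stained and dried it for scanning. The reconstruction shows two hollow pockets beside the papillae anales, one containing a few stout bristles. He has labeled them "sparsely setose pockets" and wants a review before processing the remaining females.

Those few bristles lie in the pouch of a wild female that was flushed and extended before any image was made. They could be the remains of a packed mass of setae received from a male. Extension alone can expel most of such a mass, and a scanner records only what survives preparation.

For the next female, put imaging first. Move the macerated abdomen gently into clean water and take focus-stacked dorsal and ventral photographs with the tip still retracted, unbrushed and unflushed. Note how full each pouch is. Extend slowly under a microscope, collecting whatever emerges into one labeled vial per side, and repeat the photographs before preparing her for the scan.

Compare the saved setae with a male's deciduous setae and her own by light microscopy. Withhold the label "setose" unless sockets show that bristles grew there. Evidence on how often this loss occurs is thin, so check each pair of photographs for it. For the first female, report the original contents as unknown.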